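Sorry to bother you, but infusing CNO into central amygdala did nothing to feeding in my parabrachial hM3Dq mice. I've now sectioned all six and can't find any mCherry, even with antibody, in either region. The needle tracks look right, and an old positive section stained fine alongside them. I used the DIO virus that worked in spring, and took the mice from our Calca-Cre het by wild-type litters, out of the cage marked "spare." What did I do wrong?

My best bet is that these mice don't carry Cre. A het by wild-type cross gives half Cre-negative pups, and "spare" may well mean the negatives left after genotyping. Six negatives would be only a 1 in 64 chance from untyped littermates. Without Cre, the DIO virus gives neither mCherry nor hM3Dq.

I'd check in this order:

1. Look up the genotyping records and run Cre PCR on all six, with known positive and negative controls. Stored ear clips are best, but fixed brain can work with a fixed-tissue extraction kit and a short amplicon. If they're negative, repeat with confirmed hets.
2. If they carry Cre, suspect the virus, particularly if it was refrozen or has sat in the fridge since spring. Inject old and fresh aliquots on opposite sides of two confirmed hets, and look after three weeks.
3. If both aliquots work, delivery probably failed, since a blocked needle still leaves a good track. Watch the meniscus move and check flow before and after each injection. If neither works, check delivery and coordinates with dye, then try a new lot.

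For the repeat, allow four to six weeks for terminal expression, and confirm mCherry fibers in the amygdala of one mouse before starting behavior. With no receptor expressed, your hypothesis is still untested, and these six suggest that the CNO infusion alone doesn't alter feeding.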